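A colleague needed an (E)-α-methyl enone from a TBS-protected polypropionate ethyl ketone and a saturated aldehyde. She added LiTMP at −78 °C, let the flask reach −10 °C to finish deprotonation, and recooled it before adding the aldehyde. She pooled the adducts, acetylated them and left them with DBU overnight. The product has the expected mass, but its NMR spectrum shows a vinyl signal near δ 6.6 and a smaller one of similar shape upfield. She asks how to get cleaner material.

Most chemists would first add more DBU and wait, expecting everything to settle into the more stable E alkene. That is not a dependable repair. The smaller signal is probably Z enone, and its likely cause is the warming to −10 °C. Complex ethyl ketones enolized with LiTMP above −30 °C can end up near 3:1 E/Z even after recooling. Warming may change the enolate's geometry or aggregation, producing aldol diastereomers that eliminate differently, although this is unproven.

She should first integrate both β-vinyl signals in the crude spectrum. The downfield one is normally E, which an NOE between the α-methyl and γ-protons will confirm. The existing batch then needs an isomer separation.

For the repeat, she should add LiTMP (2 equivalents) dropwise to the ketone at about 0.05 M in THF at −78 °C and wait 30 minutes. The decisive change is to warm only to −50 °C, for 20 minutes, with a thermocouple in the solution. That should suffice for full conversion. She should then recool to −78 °C, add the aldehyde (1.5 equivalents), and quench with aqueous bicarbonate after 2 hours. The adducts can still be pooled after chromatography.

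Acetylation takes acetic anhydride (4 equivalents) and DMAP (5 equivalents) in THF for 30 minutes at 0 °C. Elimination takes DBU (35 equivalents) in THF overnight at room temperature. Each reaction ends with a pH 7 buffer quench and purification. She can expect around 60–65% across the sequence, with E strongly favored.

Her TBS groups should stay, since remote acetates or carbonates can cause decomposition during the aldol reaction. Because the temperature effect is known for only a narrow family of ketones, she should try the colder conditions on a small portion and compare its crude enone spectrum with her first one. Clean aldol conversion alone will not show whether the change worked.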